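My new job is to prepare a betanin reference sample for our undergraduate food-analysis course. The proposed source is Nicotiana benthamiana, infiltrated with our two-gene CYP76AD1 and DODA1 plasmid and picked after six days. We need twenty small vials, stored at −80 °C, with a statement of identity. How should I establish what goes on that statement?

I'd be certifying one member of a family of close relatives, so any property I choose might belong to several. Relatives that coincide on a measurement get filed under a single name, usually the familiar one. Guanine-rich DNA is a warning here: one folded strand can move through a gel as slowly as a complex of several, and position alone gives the wrong strand count.

For me, m/z 551 or absorbance near 538 nm would be that ambiguous band. Betanin and gomphrenin I share both, differing in whether glucose sits at position 5 or 6. I could mislabel every vial, and students would then miss real betanin in their foods.

The risk is considerable. Our plasmid has no glucosyltransferase, and what little is known says to expect mostly gomphrenin I, probably from a host enzyme favouring position 6. I'll base the statement on C18 retention times against independent betanin and gomphrenin I standards, spiking each separately. Since the course needs betanin, I'll also co-express a 5-O-glucosyltransferase, and bottle only the peak that matches the betanin standard.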